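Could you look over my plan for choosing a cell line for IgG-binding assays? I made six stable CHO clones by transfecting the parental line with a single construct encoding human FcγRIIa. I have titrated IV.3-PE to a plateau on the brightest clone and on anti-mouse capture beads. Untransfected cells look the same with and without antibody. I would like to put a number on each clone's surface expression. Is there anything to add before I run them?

Your plan is sound. The concern with saturating IV.3 is that it can also bind human FcγRIIb. When cells carry both receptors, every FcγRIIa measurement tube needs pre-blocking with unlabeled, aglycosylated 2B6. Your hamster cells received only FcγRIIa, and the parental line does not stain, so you can proceed without 2B6.

Keep washed cells on ice in azide-containing buffer. If you normally use an Fc block, keep it, provided it does not reduce specific staining. Add saturating IV.3-PE for about 20 minutes and wash cold. Stain the beads at the same concentration during each run, and fit log binding capacity against log fluorescence. Convert each clone's signal and its no-IV.3 background separately, then subtract.

Give the results as antibody-binding sites per cell, because the receptor number could be up to twice as high.

Should you later compare these clones with blood leukocytes, test the cross-reactivity yourself, as reports are mixed. Look for B-cell staining that disappears with 2B6 while monocyte staining holds steady.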